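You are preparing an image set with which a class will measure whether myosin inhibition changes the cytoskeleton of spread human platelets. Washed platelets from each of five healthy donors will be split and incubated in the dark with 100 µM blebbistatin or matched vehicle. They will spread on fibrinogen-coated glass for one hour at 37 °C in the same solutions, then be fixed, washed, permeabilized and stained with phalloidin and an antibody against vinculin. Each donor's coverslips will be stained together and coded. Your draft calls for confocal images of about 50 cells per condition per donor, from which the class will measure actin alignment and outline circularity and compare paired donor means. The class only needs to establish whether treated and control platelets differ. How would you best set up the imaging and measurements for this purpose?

Blebbistatin is fluorescent, and blue light both inactivates it and makes it toxic. Here the living platelets are kept dark, and they are fixed, washed and permeabilized before any laser reaches them, so photodamage cannot alter their shape and little drug should remain to add background. It stays present throughout spreading, which prevents recovery. At 100 µM some may precipitate, but the dissolved fraction should still inhibit myosin substantially. Matched vehicle, joint staining and coding cover solvent effects, staining batches and observer bias.

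Will a confocal microscope resolve enough? A spread platelet is only several micrometers across, and its individual filaments lie far below the resolution limit. Its outline and major actin bundles are visible, however, and those are what the class will measure. Myosin tension helps gather actin into aligned bundles and shapes the cell edge, so strong inhibition should plausibly register at that scale. Super-resolution would describe the change more finely, but it would cost cell numbers and preparation time to answer a question the class is not asking.

Platelets can still spread without myosin activity, so both groups may look superficially similar. That makes the choice of cells matter. If I picked only handsome, well-bundled platelets from each coverslip, I would select away the difference, even with coded slides. Fifty cells chosen without regard to appearance should give a stable mean, and pairing removes much of the variation between donors. Five pairs can reveal a large, consistent effect, although a null result would not exclude subtler changes.

I am fairly confident about alignment and less so about circularity, since an outline can stay much the same while the interior reorganizes. I will keep the confocal design and the paired donor analysis, imaging both stains at the adhesion plane with a high-aperture oil objective and constant settings. I will take fields at preset positions, including every isolated adherent platelet, and name alignment as the primary measurement beforehand, with circularity as support and vinculin available for interpreting the result.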